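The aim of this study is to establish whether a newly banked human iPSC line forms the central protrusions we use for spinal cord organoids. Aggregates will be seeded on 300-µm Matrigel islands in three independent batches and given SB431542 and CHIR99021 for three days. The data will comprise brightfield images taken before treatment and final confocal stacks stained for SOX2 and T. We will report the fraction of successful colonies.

The usual approach is to induce confluent islands and count SOX2 centers with T edges as successes. However, confluent islands mainly produce domes, which usually pass that test.

We will therefore calculate coverage as cell-covered area divided by island area, and induce when most islands have reached about 50% but remain incomplete. Batches that are already full will be reseeded with fewer cells. Success will mean a localized protrusion rising from a flat base in side view, with markers tabulated separately. Domes from full islands will not count as evidence against the line.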